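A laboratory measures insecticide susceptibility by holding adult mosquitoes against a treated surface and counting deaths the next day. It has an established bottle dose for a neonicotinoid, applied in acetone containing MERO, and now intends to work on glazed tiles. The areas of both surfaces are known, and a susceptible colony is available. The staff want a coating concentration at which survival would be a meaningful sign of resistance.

Begin with the deposit. A volume V in ml, at concentration C in mg/ml, spread over an area A in m², leaves D = CV/A in mg/m². For 1.125 ml on a 15 × 15 cm tile, D = 50C.

Deaths, however, depend on the amount taken up. Write that as kD, where k represents delivery. Equal deposits give equal mortality only if k is equal. This roughly holds for insecticides applied in plain acetone. Those requiring MERO can be around 10 to 200 times weaker on tiles, for unresolved reasons, so matching deposits can leave most susceptible mosquitoes alive.

For clothianidin, k also changes far more with MERO on tiles than in bottles. No single multiplier can therefore correct the dose, and the procedure follows from this.

1. Fix the adjuvant first, since changing it shifts the curve. Begin at 2000 ppm MERO in acetone and verify tolerance with MERO-only controls.
2. Fix the timings too, using one hour of drying, 30 minutes of contact and scoring at 24 hours.
3. Since k is unknown, search widely. Expose the susceptible colony to fivefold dilutions from 500 to about 0.006 mg/m², all in the same diluent.
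4. Since delivery is inconsistent, add doses where mortality climbs and confirm a plateau near 100% on independent coatings.
5. Fit mortality against log dose and estimate the LC99.9, which kills 99.9%. The provisional discriminating dose is conventionally twice this, so C = 2 × LC99.9 ÷ 50.
6. Test field samples under identical conditions, beside susceptible controls and standard bottles. Reference survivors point to an assay fault. Topical application bypasses the surface and helps separate poor delivery from resistance.

The size of the gap rests on limited evidence, which your own curve must check. Tile doses remain unvalidated, so formal resistance reports still require standard assays.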